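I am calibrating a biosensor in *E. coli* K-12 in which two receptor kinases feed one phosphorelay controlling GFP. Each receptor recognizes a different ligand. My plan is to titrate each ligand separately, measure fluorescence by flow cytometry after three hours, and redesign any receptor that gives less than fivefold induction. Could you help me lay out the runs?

Add mixtures of the ligands before you apply that cutoff. When receptors share a relay, the effect of one can depend on the state of the other, and separate titrations cannot reveal this.

*Vibrio harveyi* offers a precedent, though reports from different groups conflict. In one mutant unable to make HAI-1 or AI-2, mid-exponential cells give roughly a thousandfold less light with HAI-1 than with AI-2. Even so, HAI-1 about doubles their output at low AI-2. Whether your circuit does anything similar needs testing.

1. Start three independent cultures at the same density, and keep the three-hour read time throughout.
2. Titrate each ligand and find a dose of the stronger one that gives clear but unsaturated fluorescence.
3. Titrate the weaker ligand with and without that dose, including vehicle and stronger-ligand-only controls.
4. Subtract autofluorescence from each median, then divide each mixture's value by that of the stronger ligand alone.

If the ratio reproducibly exceeds one, keep the weaker input's receptor and calibrate it against that fixed background of its partner.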